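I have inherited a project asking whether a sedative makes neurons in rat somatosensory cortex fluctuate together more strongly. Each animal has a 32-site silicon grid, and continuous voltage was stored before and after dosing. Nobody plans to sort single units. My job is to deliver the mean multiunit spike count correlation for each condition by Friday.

Ordinarily I would subtract the median and threshold, but that leaves locally shared voltage, which can register as simultaneous spikes on separate sites. If sedation changes that background, I could mistake it for a drug effect on coupling, even with convincing waveforms.

So I need to decorrelate the voltages first. After a 300 Hz high-pass, dead-site removal and median subtraction, I will compute the channel covariance C and the ZCA whitening matrix W = (C + εI)^(−1/2), where ε is a small stabilizer. That first pass only serves to locate events above 3σ. I will omit those moments from the unwhitened data, recalculate C and W, and transform the entire recording. Then I can pick troughs below −6σ of the new background, inspecting shapes to adjust that level. I will discard anything past 20σ and keep the deeper of troughs within 0.2 ms.

The approach has little formal validation. For each condition, I will check that ±0.5 ms coincidences approach chance, about 1% at 10 spikes/s. If rates drop, I must compare at matched rates, since missing spikes also lowers correlations.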